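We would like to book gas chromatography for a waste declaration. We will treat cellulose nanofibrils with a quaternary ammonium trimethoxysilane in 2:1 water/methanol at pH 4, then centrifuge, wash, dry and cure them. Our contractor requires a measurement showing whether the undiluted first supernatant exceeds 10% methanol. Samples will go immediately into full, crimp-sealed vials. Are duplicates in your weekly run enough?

Evaporation in the queue is what people usually ask about, and your sealed vials take care of it.

I did notice that you separate the solid before fixing its coating, an order that can send unbound reagent into the waste. At pH 4, nanofibrils can lose practically all of this type of silane, probably because it is slow to condense. If you were asking for cationic fibrils, I would recommend a day at pH 8.

Your declaration, though, concerns methanol, which makes up about a third of the solvent. Whether the silane ends up in the pellet or the supernatant, that fraction stays far above 10%, and the column separates methanol from the other components. Silane retention cannot change the classification, so send duplicates and we will put them in the ordinary weekly run.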